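A gene cluster missing from a deeply sequenced bacterial genome is easily mistaken for one the bacterium lacks. At extreme GC content, however, assemblies built first from short reads can omit whole clusters, possibly through library bias or collapsed repeats. Assembling long reads independently can reveal them.

Whenever a method recovers some sequences badly, repeating it reproduces the same omissions.

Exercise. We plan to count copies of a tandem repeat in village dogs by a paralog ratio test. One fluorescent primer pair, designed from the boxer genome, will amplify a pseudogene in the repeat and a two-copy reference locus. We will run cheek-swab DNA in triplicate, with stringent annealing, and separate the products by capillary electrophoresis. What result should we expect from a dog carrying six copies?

Solution. Every copy must pass one recognition step to be counted, and any that fails will look nonexistent. The primers are the gateway here, as the short reads were for the bacterium, although the obstacle would be a mismatch. Expect six if all copies amplify, but five in every replicate if one carries a blocking variant. This happens in human pseudogene assays. In these dogs it is a suspicion, of unknown frequency.

A single primer pair counts only amplifiable copies, so even a perfect integer can be one too low. Record a five as "5 detected, 6 not excluded". To settle it, use about three ratio tests in all, with non-overlapping primer sites and different reference loci, preferably in functional genes. Include dogs with excellent replicates, and subtract the calls. Dropout should appear as a subset of animals reading consistently one lower in one assay.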